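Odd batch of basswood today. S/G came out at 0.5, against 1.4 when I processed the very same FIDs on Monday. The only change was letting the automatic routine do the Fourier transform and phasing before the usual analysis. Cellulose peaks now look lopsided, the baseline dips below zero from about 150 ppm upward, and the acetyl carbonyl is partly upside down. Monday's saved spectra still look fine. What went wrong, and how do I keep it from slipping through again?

The automatic routine almost certainly misphased the spectra. Lopsided cellulose peaks and a partly inverted carbonyl point to a phase error, probably including a first-order term. The negative dip takes more area from syringyl at 153 ppm than from guaiacyl near 148 ppm, so S/G falls. Automatic phasing often struggles with broad, overlapping solids signals.

Keep Monday's results. To confirm, apply Monday's phase values to one of today's spectra, which should restore about 1.4. If it doesn't, compare the digital filter handling and any left shift, since a displaced FID start also produces a first-order error. Then reprocess the batch, phasing before baseline correction, which can otherwise disguise the fault.

To keep it from recurring:

1. Phase a control wood manually for each acquisition setup and store the values. Hold first order fixed and allow only small zero-order adjustments per sample.
2. Have the analysis stop if anything between 140 and 180 ppm falls below zero by more than about four times the noise standard deviation.
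3. Overlay each spectrum on a good basswood spectrum before integrating, looking for an upright carbonyl and flat baseline at both ends.
4. Keep these FIDs as a test set, and require any processing change to reproduce Monday's ratios within your usual repeatability.

Recheck anything else that went through the routine, because milder errors can give believable numbers.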